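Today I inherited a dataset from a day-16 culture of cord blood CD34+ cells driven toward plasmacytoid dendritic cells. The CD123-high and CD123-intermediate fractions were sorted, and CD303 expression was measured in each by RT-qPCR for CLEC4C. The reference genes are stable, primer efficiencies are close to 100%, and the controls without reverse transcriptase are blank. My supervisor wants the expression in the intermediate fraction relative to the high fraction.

I would distrust CD303 on intermediate cells if it came from antibody staining, since they can bind antibody nonspecifically, probably through CD64, despite ordinary Fc blocking. That would call for human IgG plus a commercial blocker. Here, however, CD303 was measured as a transcript, and captured antibody cannot create CLEC4C mRNA.

I will do the usual calculation. For each fraction, ΔCt is the CLEC4C Ct minus the mean reference Ct. I will subtract the high fraction's ΔCt from the intermediate fraction's and report relative expression as 2^(−ΔΔCt).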